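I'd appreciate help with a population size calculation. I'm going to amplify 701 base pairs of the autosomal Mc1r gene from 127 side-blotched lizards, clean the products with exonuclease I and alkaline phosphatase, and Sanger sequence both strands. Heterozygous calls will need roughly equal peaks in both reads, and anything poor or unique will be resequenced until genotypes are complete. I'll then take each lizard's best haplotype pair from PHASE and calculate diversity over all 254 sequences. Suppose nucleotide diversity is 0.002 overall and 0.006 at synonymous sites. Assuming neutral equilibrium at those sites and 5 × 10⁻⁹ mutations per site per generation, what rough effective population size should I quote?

Let's follow a variant from the lizard to the final number. First, both chromosomes have to amplify. A mutation under a primer could hide one allele, and resequencing with the same primers would not recover it. But at this diversity, primer mismatches severe enough to cause dropout should be uncommon, and we would need to lose a common, divergent allele to move the estimate much. The cleanup removes primers and nucleotides without favouring either allele, and reading both strands and repeating doubtful calls carries the genotypes through essentially intact.

Next, PHASE assigns the variants to chromosomes. Could it build haplotypes that don't exist? It could, particularly with rare variants, and that would matter for haplotype counts or networks. Nucleotide diversity, however, is a sum over sites that depends only on the allele frequency at each one. Swapping a variant between a lizard's two sequences leaves those frequencies unchanged, so phasing errors have no effect on it. The only wrinkle is classifying two variants within one codon, which is negligible here.

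Finally, we convert diversity into population size. We use the synonymous value, expressed per synonymous site, because those are the sites assumed neutral. We have roughly 170 of them, so two sequences differ by about one synonymous change on average. Sampling 254 copies measures this locus well, but it is still one short stretch with its own chance history, leaving uncertainty of roughly two- to threefold or more.

For a diploid autosomal locus, π = 4Neμ, so Ne = 0.006 / (4 × 5 × 10⁻⁹) = 300,000. We should quote a long-term effective population size of roughly 300,000, described as a single-locus, order-of-magnitude estimate that depends on the assumed mutation rate and neutral equilibrium.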